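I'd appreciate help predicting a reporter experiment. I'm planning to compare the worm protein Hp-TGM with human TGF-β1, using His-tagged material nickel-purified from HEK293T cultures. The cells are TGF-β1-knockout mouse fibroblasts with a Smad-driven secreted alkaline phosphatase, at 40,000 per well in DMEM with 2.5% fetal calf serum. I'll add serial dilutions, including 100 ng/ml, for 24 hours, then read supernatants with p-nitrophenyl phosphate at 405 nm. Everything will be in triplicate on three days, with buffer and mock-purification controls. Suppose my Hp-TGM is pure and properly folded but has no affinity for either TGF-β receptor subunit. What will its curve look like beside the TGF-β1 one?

These cells secrete alkaline phosphatase when a ligand brings the type I and II TGF-β receptors together and activates Smad2/3. A protein that binds neither cannot trigger that directly.

Could it instead activate the latent TGF-β in your serum? Some is present even at 2.5%, but releasing it requires something like proteolysis, integrin pulling or a specific interaction with the latency peptide. Hp-TGM consists of complement-control-protein domains, with no protease domain, and your preparation is pure, so there is no good reason to expect that.

Expect Hp-TGM to give a flat line at the buffer and mock-purification baseline, including at 100 ng/ml, while TGF-β1 gives a sigmoidal rise, plateauing at roughly a few ng/ml.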